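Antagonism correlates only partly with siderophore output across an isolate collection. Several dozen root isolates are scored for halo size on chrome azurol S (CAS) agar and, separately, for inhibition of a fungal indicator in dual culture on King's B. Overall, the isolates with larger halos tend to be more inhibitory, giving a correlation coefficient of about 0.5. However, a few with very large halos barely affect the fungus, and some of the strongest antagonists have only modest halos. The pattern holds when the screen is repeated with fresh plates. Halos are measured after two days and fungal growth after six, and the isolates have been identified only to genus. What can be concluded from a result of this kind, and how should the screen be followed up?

Siderophores may contribute to antagonism, but the screen does not establish that they cause it. A correlation of 0.5 accounts for about a quarter of the variation and could partly reflect related isolates sharing other traits.

Strong antagonists with modest halos probably make antibiotics, lipopeptides, cyanide or lytic enzymes. Weak antagonists with large halos may make siderophores that the fungus can use or outcompete. A two-day CAS halo also depends on growth and diffusion, and is only a rough guide to production over six days on King's B.

The most useful next step is to repeat the dual cultures in triplicate with and without 100 µM ferric chloride, including fungus-only controls on both. Inhibition that disappears suggests iron competition or an iron-repressed antimicrobial, while inhibition that persists points to another mechanism. Alongside, run liquid CAS assays on King's B supernatants at days two and six, normalised to growth.

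Then choose a few isolates from each class, including both kinds of outlier. Sequence their genomes to identify them and find candidate clusters with antiSMASH, and test filtrates and split plates for diffusible and volatile activity. Deletion and complementation can then establish which genes are needed. Before naming a siderophore as the inhibitor, check that the purified compound inhibits at the concentration the isolate makes, since another antimicrobial may depend on the same genes. If biocontrol is the goal, select on inhibition and plant protection rather than halo size.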